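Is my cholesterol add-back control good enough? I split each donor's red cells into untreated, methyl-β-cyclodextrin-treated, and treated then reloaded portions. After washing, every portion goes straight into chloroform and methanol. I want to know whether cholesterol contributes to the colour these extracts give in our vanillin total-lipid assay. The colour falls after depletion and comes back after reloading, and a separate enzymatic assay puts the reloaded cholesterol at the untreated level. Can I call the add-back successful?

**Best answer:** Yes. For this experiment, the cholesterol assay is the right check.

Content can mislead when reloaded cells are used alive, for example to test deformability. Their total cholesterol can be normal while the cholesterol-enriched domains at the rim are still missing and the cells still filter poorly. That kind of work also needs live imaging to count the domains and locate them.

Your cells, however, go straight into solvent. Extraction dissolves the membrane in all three portions, so the former position of the cholesterol cannot affect the colour. You needed to restore its amount, and you have measured its amount. Finish in the usual way:

1. Start with equal cell numbers, counted after the last wash, so that cells lost during treatment are not mistaken for cholesterol removal.
2. Wash thoroughly after reloading. Leftover cholesterol-loaded cyclodextrin would add cholesterol that never entered the cells, so check the final wash against a buffer blank.
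3. Extract all portions with the same volumes and timing, and carry a cell-free blank through the procedure.
4. Dry an aliquot of each extract, redissolve it as the enzymatic kit directs, and read it within the range of your cholesterol standards.
5. Calculate recovery for each donor as 100 × reloaded cholesterol per cell ÷ untreated cholesterol per cell. It should match 100% within the scatter of untreated replicates, without overshoot, while the depleted portion should be clearly lower.
6. Measure phospholipid phosphorus to check that the treatments have not also removed other lipids that contribute colour.
7. Run the vanillin assay on all three extracts in one batch and compare them within each donor.

If those checks hold, report that add-back restored cholesterol content, and that the fall and return of the colour support a contribution from cholesterol.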